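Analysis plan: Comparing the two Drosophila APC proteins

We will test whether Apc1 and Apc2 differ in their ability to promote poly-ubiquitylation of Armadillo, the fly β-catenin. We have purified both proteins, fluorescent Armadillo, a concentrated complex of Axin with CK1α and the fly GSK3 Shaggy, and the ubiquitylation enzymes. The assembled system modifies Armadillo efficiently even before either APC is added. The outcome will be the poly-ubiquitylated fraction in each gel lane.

Partially inhibit Shaggy in every reaction being compared, including the APC-free reference. Otherwise, the Axin complex alone will consume enough Armadillo to make the two proteins seem equivalent. Restraining the kinase should lower unaided conversion more than APC-assisted conversion.

Our provisional condition is 5 µM CHIR-99021 with 5 mM ATP for 30 minutes. Because this is unvalidated for fly proteins, we will pilot 0 to 20 µM with and without Apc2. Both proteins will then be tested at the dose giving the greatest fold stimulation while the reference remains measurable and substrate remains available.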